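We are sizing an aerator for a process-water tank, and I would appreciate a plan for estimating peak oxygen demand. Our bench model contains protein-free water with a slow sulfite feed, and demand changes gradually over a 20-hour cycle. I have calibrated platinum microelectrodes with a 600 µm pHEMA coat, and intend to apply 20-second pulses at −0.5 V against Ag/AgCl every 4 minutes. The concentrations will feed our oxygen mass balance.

Pausing a few minutes for oxygen recovery is customary, but it overlooks the current gain that repeated pulses can cause beneath thick pHEMA. Your 300 pulses could overstate late oxygen levels by roughly 30%, leading you to undersize the aerator.

Set the number of readings from your error allowance instead. At approximately 0.1% apiece, 2% buys 20 readings, or one per hour. Treat this as a starting estimate. Rehearse the full schedule with three sensors in air-saturated, sulfite-free water at constant temperature, and widen the spacing if they gain over 2%.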